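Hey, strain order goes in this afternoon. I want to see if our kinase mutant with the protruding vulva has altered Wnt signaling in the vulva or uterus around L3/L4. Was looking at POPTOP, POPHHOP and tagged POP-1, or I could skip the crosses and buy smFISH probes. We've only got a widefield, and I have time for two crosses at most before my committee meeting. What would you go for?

I'd order POPTOP and tagged POP-1 and run both crosses in parallel. POPTOP is your main readout for a change, since it has been characterized in the vulval lineage and works on a widefield. Tagged POP-1 shows whether sister cell asymmetry is lost or reversed, which could explain the protrusion. An endogenous tag avoids overexpression artifacts but will be dimmer.

- POPHHOP is the better choice if POPTOP proves too faint, so add it as a backup and look at both before crossing.
- smFISH wins if the mutant won't cross and you already have a trusted Wnt target in these cells. Otherwise, optimizing it in thick L4s could eat up your time.

Before ordering, check that the markers aren't closely linked to your kinase. Cross reporter males to mutant hermaphrodites, or use heterozygous mutant males if the protrusion prevents mating, and keep wild-type siblings as controls.

Image about 20 animals per genotype at a fixed exposure, matching stages by anatomy and using gonad arm position if the vulva is too distorted. Score P7.p orientation by DIC in the same animals, since a reversed lineage points toward Wnt. You can start that on the mutant today.

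If POPTOP rises, pop-1 RNAi will test whether the increase is TCF dependent without a third cross. Even then, a brighter L4 uterus could reflect failed POP-1 export, which weakens signaling, so call the direction from tagged POP-1 and cell fate. This may not hold in every tissue or stage, so check which way lit-1 RNAi, which impairs export, moves the reporter in your cells.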